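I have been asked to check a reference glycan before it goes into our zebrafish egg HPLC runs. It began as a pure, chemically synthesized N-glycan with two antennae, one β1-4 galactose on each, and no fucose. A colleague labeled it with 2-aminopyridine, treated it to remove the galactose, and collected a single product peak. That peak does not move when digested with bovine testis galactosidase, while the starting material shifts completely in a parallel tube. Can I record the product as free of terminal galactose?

An unmoved peak would worry me if this glycan came from the eggs themselves. Their antennae can end in a galactose linked β1-4 to another galactose, a cap that resists the bovine enzyme and also shields the neighboring fucose from α1-3,4 fucosidase. But this compound was synthesized with one galactose per antenna and no fucose, so it has neither a cap nor Lewis x. The starting material shows that the enzyme removes exactly the kind of galactose that could remain. I will record terminal galactose as absent and release the standard without further digests.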